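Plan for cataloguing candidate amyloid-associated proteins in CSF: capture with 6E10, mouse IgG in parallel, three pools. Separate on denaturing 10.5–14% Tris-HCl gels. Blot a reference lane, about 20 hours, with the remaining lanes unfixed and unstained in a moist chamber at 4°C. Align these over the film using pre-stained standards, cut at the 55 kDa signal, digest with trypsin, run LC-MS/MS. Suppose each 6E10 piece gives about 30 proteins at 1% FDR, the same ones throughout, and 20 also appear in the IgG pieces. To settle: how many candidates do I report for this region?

Polyacrylamide strongly hinders the movement of SDS-coated proteins, especially in the cold. Could the unfixed bands still spread too far overnight? A rough diffusion coefficient of 10⁻⁸ cm²/s gives about 0.4 mm in 20 hours, and even five times that coefficient gives under 1 mm. Bands broaden around unchanged centres, so a slice a few millimetres wide will still contain its target, with little extra from neighbours. The IgG lanes wait equally long.

The 20 proteins shared with IgG count as background, leaving about 10 found only with 6E10 in all three pools. Report those 10 or so as candidate amyloid-associated proteins for the 55 kDa region.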